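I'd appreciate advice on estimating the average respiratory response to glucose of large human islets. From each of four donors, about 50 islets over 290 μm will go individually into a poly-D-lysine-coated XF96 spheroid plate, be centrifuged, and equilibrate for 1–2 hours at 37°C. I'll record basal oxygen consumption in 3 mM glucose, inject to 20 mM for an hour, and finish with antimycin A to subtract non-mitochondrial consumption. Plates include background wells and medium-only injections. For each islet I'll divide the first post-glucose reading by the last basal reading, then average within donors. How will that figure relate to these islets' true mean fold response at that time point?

I start from the fact that plate respirometry was developed for adherent monolayers, which stay in place, give ample signal and have ready access to oxygen. Does a single large islet share those properties?

Movement would matter because position relative to the sensor affects the apparent rate. Here, coating and centrifugation should hold the islets, and medium-only injections would reveal jumps. Any fixed geometric factor cancels when I divide an islet by its own baseline.

Signal matters because a noisy denominator inflates an average of ratios, by approximately the square of its coefficient of variation. But a 300 μm islet contains about eight standard islet equivalents, so I'd roughly expect 10–20 pmol of oxygen per minute. Noise of 10–20% after antimycin subtraction would add only about 1–4%. Serious inflation needs baselines near the detection floor, which is unlikely at this size.

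Oxygen supply is where the resemblance is weakest. In air-equilibrated medium, I'd expect islets near 300 μm to keep most of their tissue supplied, while much larger ones may have cores that cannot increase respiration. That would limit their response compared with fully oxygenated tissue, but it is largely a real property of these intact islets. Additional depletion during a brief measurement should matter little for the modest early rise.

So I expect your figure to approximate these islets' true mean fold response at that time point, with bias of roughly a few percent. It describes the early response of large islets, which may be below their later plateau.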